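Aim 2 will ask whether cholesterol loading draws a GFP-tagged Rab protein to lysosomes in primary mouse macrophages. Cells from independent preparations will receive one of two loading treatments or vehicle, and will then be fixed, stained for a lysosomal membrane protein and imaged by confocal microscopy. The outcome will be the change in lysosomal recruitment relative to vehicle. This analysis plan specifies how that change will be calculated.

The metric will be assigned per treatment, after inspection of images and line profiles through both channels. Overlap alone would give no credit to protein collecting next to lysosomes, and signal entering a surrounding background region would lower a background-normalized value. Overexpressed Ral proteins collect next to mitochondria in fixed, CCCP-treated human cells, so we will treat a similar arrangement in macrophages as a possibility to look for.

Treatments with coincident peaks will be scored by overlap, and those with offset peaks by proximity, regardless of whether the signal forms dots or rings.

For proximity, each channel will be median-filtered, top-hat-filtered and thresholded, and the binary masks averaged. Within a sliding window, initially 64 × 64 pixels, the mean nonzero value will be multiplied by min(R/L, L/R), where R and L are the Rab and lysosome mask areas. Nonzero window scores will be averaged per image.

Randomly chosen fields from each preparation will be compared with vehicle fields under the same metric. Increased proximity will be reported as relocalization near lysosomes.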